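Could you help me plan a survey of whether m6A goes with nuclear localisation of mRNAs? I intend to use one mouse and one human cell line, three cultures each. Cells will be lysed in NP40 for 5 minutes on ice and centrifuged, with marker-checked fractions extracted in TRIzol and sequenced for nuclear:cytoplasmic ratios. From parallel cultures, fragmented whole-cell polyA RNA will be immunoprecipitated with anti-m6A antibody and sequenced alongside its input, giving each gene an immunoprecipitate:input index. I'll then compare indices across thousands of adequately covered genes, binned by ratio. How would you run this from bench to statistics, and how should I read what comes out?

Consider what an mRNA experiences during your harvest. Chilling and lysis stop export and greatly slow decay within moments, so five minutes on ice allows little redistribution. Its methylation is covalent and survives extraction. Leakage would have to be substantial to reorder thousands of genes, which is unlikely with intact nuclei and clean markers. Messages on the endoplasmic reticulum may follow nuclei into the pellet, so include an ER marker and check that excluding secretory transcripts preserves the trend.

The message's earlier life matters more for interpretation. Long internal exons favour methylation, long transcripts can leave the nucleus slowly, and m6A can hasten cytoplasmic decay, raising the nuclear:cytoplasmic ratio without any retention. These effects could explain much of a correlation, but they would not make the association false.

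Your design suits the question. Harvest parallel cultures at matched density, spin cold, wash nuclei once and put both fractions straight into TRIzol. Check NEAT1 or MALAT1 and a cytoplasmic marker, and polyA-select both fractions to match the immunoprecipitation. Use roughly 100-nucleotide fragments and confirm DRACH and stop-codon enrichment. Count exonic reads, filter on input coverage, and calculate log ratios and indices per culture. Plot indices by ratio bin, then report unbinned Spearman correlations and a regression including length, exon structure and expression for each line.

A rising trend in both lines would mean that more methylated mRNAs are relatively more nuclear, a falling trend the reverse, and a flat one little gene-level association. Showing that m6A causes localisation would require perturbation, such as acute METTL3 inhibition.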